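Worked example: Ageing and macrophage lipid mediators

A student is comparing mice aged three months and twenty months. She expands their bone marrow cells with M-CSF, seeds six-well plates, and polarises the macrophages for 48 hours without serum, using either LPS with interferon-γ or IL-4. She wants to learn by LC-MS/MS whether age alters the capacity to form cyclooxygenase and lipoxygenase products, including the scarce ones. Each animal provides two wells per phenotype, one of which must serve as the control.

The test well should receive sterile-filtered Staphylococcus aureus-conditioned medium. Although A23187 serves well in human and peritoneal macrophages, 2.5 µM for 15 minutes can give substantially lower amounts of COX and 5-, 12- and 15-LOX products here. Scarce mediators could then go undetected at both ages, concealing any difference.

She covers the cells with 1.5 mL PBS containing 1 mM calcium chloride and adds 15 µL from a single ready-made batch, or uninoculated broth for controls. Following 3 hours at 37 °C, supernatants go into 3 mL ice-cold methanol with deuterated standards. They stand at −20 °C for over 2 hours before centrifugation, acidification and C18 extraction. For each class she calculates:

Induction = (stimulated amount / protein) ÷ (control amount / protein).

Because the preference rests on slender evidence and other laboratories' experience is mixed, she should check this ratio, viability and a cell-free blank in a pilot, adjusting dose and duration if necessary. The age groups must also be matched for sex, which can shift total output roughly three- to fivefold.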